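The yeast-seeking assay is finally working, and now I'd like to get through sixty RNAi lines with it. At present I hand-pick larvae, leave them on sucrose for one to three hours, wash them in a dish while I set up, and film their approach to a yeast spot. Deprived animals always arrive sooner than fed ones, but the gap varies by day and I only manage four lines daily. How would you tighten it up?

I'd fix the deprivation and wash times first, your likeliest sources of variation. Use two hours, staggering dishes every ten minutes. Rinse for thirty seconds just before filming. Concentrated sucrose makes larvae thirsty, which can speed crawling, so waiting in the wash can slow them again while depriving your fed controls.

For throughput, float age-matched, early third instars out of the food with 20% sucrose, rinse, and split them between food and sucrose. Film four to six arenas under one camera, about ten larvae each, with identical yeast spots and starting distances. Keep temperature and time of day constant.

Run fed and deprived driver controls daily, and compare each line's gap with theirs. Pilot this on controls, giving some deprived larvae fifteen minutes on water. If that closes the gap, arrival probably reflects thirst, so score yeast intake for protein appetite. Then aim for ten to twelve lines daily, retesting hits with an independent RNAi. Score crawling speed too, so sluggish lines don't become false hits.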